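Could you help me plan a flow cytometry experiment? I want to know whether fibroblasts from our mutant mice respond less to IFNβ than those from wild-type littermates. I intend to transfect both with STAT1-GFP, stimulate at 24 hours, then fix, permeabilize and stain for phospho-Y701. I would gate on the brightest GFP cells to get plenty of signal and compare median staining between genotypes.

Stain endogenous phospho-Y701 in untransfected cultures instead, with total STAT1 in parallel to catch differences in abundance. Excess STAT1 can itself become phosphorylated, with no added interferon and no IFNAR1 receptor subunit. A cytometer would count that as signal, so your bright gate could conceal a defect.

This has only been seen on unquantified blots in one mouse fibroblast setting. STAT1-GFP behaves properly in U3A and Huh-7 replicon cells, and with the difference unexplained, your tag guarantees nothing either way.

Should you need GFP, stain wild-type cells given no DNA, control plasmid or STAT1-GFP, each with and without an hour of IFNβ. Repeat in IFNAR1-knockout cells, where resting staining specific to the STAT1 construct reveals background that bypasses the receptor.

If wild-type cells start high and barely rise, try less DNA and a dimmer gate, then retest, since this may not help. Use the construct only if the gate you will analyze shows low resting staining and a clear shift. Otherwise, compare the genotypes untransfected.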